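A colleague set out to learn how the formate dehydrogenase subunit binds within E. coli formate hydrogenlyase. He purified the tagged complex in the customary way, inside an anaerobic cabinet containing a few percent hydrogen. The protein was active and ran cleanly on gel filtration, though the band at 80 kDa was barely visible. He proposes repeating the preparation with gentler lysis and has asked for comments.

Gentler lysis is unlikely to help, and the atmosphere is what he should change. Purification under hydrogen preserves hydrogenase activity while losing nearly all of the dehydrogenase, FdhF. He should keep growing cells fermentatively but do everything from lysis onward in air, where some FdhF remains attached. Because the evidence is limited, he should confirm co-elution with the Hyc subunits and identify the band by mass spectrometry before scaling up. He must accept much lower activity and probable [NiFe] site damage, and describe the contacts as belonging to air-exposed enzyme.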